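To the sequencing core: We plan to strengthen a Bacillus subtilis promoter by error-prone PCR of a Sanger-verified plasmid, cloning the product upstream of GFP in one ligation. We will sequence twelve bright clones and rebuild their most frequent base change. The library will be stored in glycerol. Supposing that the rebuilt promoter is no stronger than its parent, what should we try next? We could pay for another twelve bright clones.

Reply: Another twelve would come from the same ligation, and further evidence routed through the same step repeats whatever went wrong there. Microscopists meet this when two markers of DNA breaks both vanish from cells whose DNA is still broken, possibly through faulty signalling. Because the markers share a pathway, it takes a physical assay of the breaks to reveal the mistake.

Your bright clones might all have inherited a change that was common before screening. In protein libraries, a template variant below Sanger's detection limit can become dominant, probably during amplification or cloning, and appear in otherwise different winners without helping them. We would suspect the same of your promoter, in which case you may have passed over the useful changes.

Plate the glycerol stock selecting only for the plasmid, and send four colonies picked without looking at fluorescence. Resequencing the template won't substitute. If your frequent change dominates the library, these should show it, although four negatives wouldn't prove it rare. Then rebuild the changes that differ between bright clones, singly in a clonally purified parent, adding the shared change if they fail alone.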